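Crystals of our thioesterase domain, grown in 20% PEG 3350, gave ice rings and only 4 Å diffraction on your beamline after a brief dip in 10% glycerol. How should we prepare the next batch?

Raise the glycerol to 20 to 25%, made up in full mother liquor. Ten percent is usually too little with 20% PEG 3350, which explains the ice and possibly the poor resolution. Keep the buffer, salts and any ligand at their original concentrations, and raise the PEG to about 22% so the crystals don't dissolve.

Move each crystal through roughly 10%, 18% and 25% glycerol for 10 to 30 seconds per step. Use a loop that just fits, carry little liquid, and plunge immediately into fresh liquid nitrogen, clearing the cold gas above it first. A loop of the final solution alone should freeze clear and give no rings.

If crystals crack, try 20 to 25% ethylene glycol or PEG 400, or drag them through Paratone oil. Growing them with 5 to 10% glycerol also softens the transfer. Bring about five crystals from each of three treatments, including small ones, which cool more evenly, and keep pucks and tools dry to avoid frost.

The most informative check is a few room temperature frames from an untreated crystal in a capillary or sleeve, so request that setup when booking. Good diffraction there means the soak or cooling is doing the damage. If it also stops near 4 Å, work on the crystals through microseeding, an additive screen, or trimming tags and floppy ends.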